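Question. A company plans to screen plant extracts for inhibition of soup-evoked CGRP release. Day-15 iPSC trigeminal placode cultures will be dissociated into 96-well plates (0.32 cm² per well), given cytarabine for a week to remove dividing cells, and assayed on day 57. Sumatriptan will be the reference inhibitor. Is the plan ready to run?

Model answer. One step eliminates bystander cells while the wanted cells are still differentiating. Apparent contaminants can be a source of developmental instructions, and killing them may remove those instructions just as physical separation would.

Cytarabine is likely to deplete the flat cells around the placodes, which probably signal the neurons to remain peptidergic. Placodes picked away from them lose CGRP. Whether an antimitotic does the same is untested, but it could leave too little release to inhibit, and useful extracts would be missed.

The plan is not ready. Soup-responsive, CGRP-releasing neurons come from replating and keeping the whole population. Dissociate everything with Accutase, omit cytarabine, and seed 200,000 total cells/cm² on Matrigel in maturation medium containing 2 µM forskolin. That gives 64,000 cells per well, but this is an extrapolation, so pilot nearby densities for overgrowth and evoked release. Confirm that 10 µM sumatriptan, given an hour before and during stimulation, suppresses release. Add cytarabine only if a side-by-side pilot shows that CGRP staining and the soup response both survive it.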